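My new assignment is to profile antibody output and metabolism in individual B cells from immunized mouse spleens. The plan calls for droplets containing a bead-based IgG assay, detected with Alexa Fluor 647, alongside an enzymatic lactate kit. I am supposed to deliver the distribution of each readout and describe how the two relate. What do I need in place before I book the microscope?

These data come from fluorescent probe gathering on beads as a cell secretes IgG, so they depend on the dye staying bright. With the MAK064 kit and splenic B cells from BALB/c or B1-8hi mice, it fades in about 10–60% of occupied droplets, likely by oxidation. IgG is unreadable there. Empty droplets and kit-free cells won't warn me, because both remain stable.

I'll begin by imaging my probe in three mixtures: cells with kit, cells without kit, and kit with added lactate but no cells. My most activated samples must be included. If nothing fades, the combination is usable. If the cell-free mixture fades too, I'll try another dye or kit and retest on live cells. Fading confined to cells with kit calls for this procedure.

1. I'll take images roughly ten minutes apart, with empty droplets controlling for photobleaching.
2. I'll track intensity, I, over the whole droplet, because the bead-to-droplet ratio can look normal while dye is lost.
3. I'll compute loss (%) = 100 × (first I − lowest subsequent I) / first I.
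4. I'll flag losses above the median plus three standard deviations of occupied, kit-free droplets. That should be around 10%, but I'll derive it myself.
5. I'll examine flagged droplets for tracking mistakes and report their fraction in every condition.

N-acetylcysteine is an optional diagnostic, at 10 mM during staining and 20 mM in the cell suspension, with an identical probe in treated and untreated samples. It may disturb the cells and lactate chemistry, so it stays out of measurement runs.

What matters most is resisting the urge to drop faded droplets, which would tilt my sample toward low lactate release. I'll score fading before secretion, keep flagged cells' lactate, and label their IgG unmeasurable, never zero. Any paired analysis will describe only unflagged cells. For population IgG, I'm booking a parallel run without kit.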